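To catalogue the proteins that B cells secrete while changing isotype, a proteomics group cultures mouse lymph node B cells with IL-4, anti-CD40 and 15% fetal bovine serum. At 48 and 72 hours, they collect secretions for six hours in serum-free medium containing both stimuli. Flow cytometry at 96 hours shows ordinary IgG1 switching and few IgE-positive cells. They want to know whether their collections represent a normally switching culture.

Answering yes because IgG1 looks normal would overlook a selective loss of IgE. Serum supplies glucocorticoids that promote IgE switching, and each collection interrupts that supply while barely affecting IgG1.

Let C be the IgE-positive percentage in continuous serum. Collection lowers it to U, so the loss is C − U. Replacing the steroid brings it to S, regaining S − U. The fraction recovered is therefore (S − U)/(C − U).

To obtain these terms, divide each mouse's cells among the three conditions with equal washes and solvent. Add corticosterone during both collections, trying several doses starting at 100 ng/mL. It contributes no protein, whereas the albumin in B-27 would contaminate the samples. Before counting, strip receptor-bound IgE with 0.1% trypsin for one minute, quench with cold serum, fix, and stain both isotypes intracellularly.

Collect fresh secretions at the dose giving recovery nearest one, since extra steroid can push IgE above baseline. This shows that switching is restored, though it cannot establish that every secreted protein is unaffected.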